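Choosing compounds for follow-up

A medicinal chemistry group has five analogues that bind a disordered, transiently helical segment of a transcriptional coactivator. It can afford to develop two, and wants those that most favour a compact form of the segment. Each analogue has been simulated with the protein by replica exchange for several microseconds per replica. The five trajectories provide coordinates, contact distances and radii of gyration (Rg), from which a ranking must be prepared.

The ranking depends above all on its baseline. Scoring each analogue against its own unbound frames is unsafe, because those frames can be about 1 Å more expanded than a ligand-free (apo) simulation, even after passing convergence checks. An analogue with no effect on size could then win. One proposed reason is that ligands capture compact conformations and leave an extended, poorly sampled remainder. With complete sampling in a large box the offset should disappear. Evidence about it is sparse, and its size and direction must be checked in each system.

1. Simulate the protein alone with the same force field, box and temperature ladder, for a comparable length. Until this is done, the effects of the analogues remain undetermined.

2. In each unscaled replica, label a frame bound if any protein and ligand heavy atoms lie within about 6 Å.

3. Calculate ΔRg = Rg(bound) − Rg(apo). Its uncertainty is √(σ²bound + σ²apo), where each σ is a blocking error. A difference within error means no detectable change. For the net effect at the simulated concentration, use all frames in place of bound frames.

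4. Report Rg(unbound) − Rg(apo). Where this rivals the bound–unbound gap, that gap does not demonstrate compaction. Independent repeats show whether the mismatch persists.

5. Calculate helicity as Sα = Σ(1 − x⁸)/(1 − x¹²), summed over six-residue windows, with x equal to the window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for apo and each bound ensemble.

6. Define a compact helical state, with the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Compare its population across ensembles, then vary both thresholds.

Rank on both measures, since an analogue can enrich this state without altering mean Rg. Treat differences within error as ties, and the ranking as a force-field prediction awaiting experiment.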